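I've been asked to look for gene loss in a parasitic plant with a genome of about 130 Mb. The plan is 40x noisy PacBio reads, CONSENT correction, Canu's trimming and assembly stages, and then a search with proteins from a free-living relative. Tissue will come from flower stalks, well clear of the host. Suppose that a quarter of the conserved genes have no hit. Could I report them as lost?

The claim would rest on absence from the end product of a pipeline spliced together from different programs. When one program receives material prepared to another's standards, it can discard good information and still finish normally. Whatever it drops looks as though it never existed.

My splice is CONSENT standing in for Canu's own correction. Perhaps the remaining errors trip Canu's overlap and trimming filters, but that hasn't been established. Either way, missing sequence would inflate my count of lost genes, and since I expect losses in a parasite, I'd be inclined to believe it.

So I couldn't report them. On real reads from a genome this large, that substitution can leave out a third of the assembly and shrink NGA50 about thirtyfold, even when the corrected reads suit miniasm. I'll start Canu from raw reads. For a second opinion I'll use miniasm, comparing corrected input against raw input with polishing afterwards, as early correction can break up its contigs too. Before searching for proteins, I'll check base accuracy and see whether total length, and length in contigs over 50 kb, approach 130 Mb.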